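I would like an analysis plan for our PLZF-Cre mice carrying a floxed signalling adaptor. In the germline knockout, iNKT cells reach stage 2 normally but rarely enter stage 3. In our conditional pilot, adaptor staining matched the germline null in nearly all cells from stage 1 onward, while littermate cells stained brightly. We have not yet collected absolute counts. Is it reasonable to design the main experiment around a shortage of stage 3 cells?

Yes, that is the right expectation. A PLZF-Cre cross can miss a germline phenotype when slow excision, escaping cells or leftover protein carry the population through the step that needs the gene. Your staining settles that question. Nearly all cells lack the adaptor by stage 1, ahead of the transition from stage 2 to stage 3.

Go ahead with the standard comparison. Use littermates matched for sex, and include Cre-positive controls with an intact gene. Count total thymocytes, gate live cells positive for CD1d tetramer and TCRβ, and assign stages using CD24, CD44 and NK1.1, provided your strain expresses NK1.1. Multiply each stage's fraction of live cells by the live thymocyte count.

Make the absolute number of stage 3 cells your primary outcome, and use the germline effect and your colony's variability to guide group size. Report earlier stages as counts too, because their percentages can rise simply through the loss of mature cells. If the adaptor acts within the iNKT cells themselves, you should see a block resembling the germline one.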